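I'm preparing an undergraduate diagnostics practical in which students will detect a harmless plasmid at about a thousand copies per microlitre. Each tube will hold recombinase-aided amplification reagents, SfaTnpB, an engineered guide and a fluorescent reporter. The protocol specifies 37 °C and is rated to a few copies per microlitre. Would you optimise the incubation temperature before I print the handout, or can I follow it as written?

Your amplification is recombinase-aided, and its normal 37 °C already suits SfaTnpB. Temperature becomes a problem when this nuclease shares a tube with Bst 3.0 LAMP. There, a full-strength mix amplifies at 54–65 °C without reporting, and the remedy is a diluted, reduced-primer reaction at 46–48 °C. You have no such mismatch, and your plasmid is far above the stated detection limit. Rehearse once with a positive and a water blank to check the reagents, give each bench the same controls, and print the handout with 37 °C and the primer amounts unchanged.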